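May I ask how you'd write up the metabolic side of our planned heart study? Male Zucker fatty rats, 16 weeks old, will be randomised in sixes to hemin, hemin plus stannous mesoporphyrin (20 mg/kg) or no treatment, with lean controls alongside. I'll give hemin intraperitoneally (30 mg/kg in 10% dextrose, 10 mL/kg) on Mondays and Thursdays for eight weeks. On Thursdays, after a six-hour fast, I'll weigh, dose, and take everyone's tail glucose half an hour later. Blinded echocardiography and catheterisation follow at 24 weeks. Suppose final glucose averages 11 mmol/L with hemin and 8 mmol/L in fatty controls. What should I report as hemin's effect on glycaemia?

The dextrose is what catches my eye. A 10% solution is 100 mg/mL, so at 10 mL/kg you're injecting 1 g/kg of glucose, a dose used for intraperitoneal glucose tolerance tests. You then sample at half an hour, near the peak, while the untreated controls have had nothing and are still fasting.

Could that account for 3 mmol/L? Easily. Zucker fatty rats are insulin resistant, and I'd expect that load to raise their glucose by roughly several mmol/L. It could even be hiding a real fall in fasting glucose with hemin. So I wouldn't report 11 against 8 as hemin's effect at all, because it compares a post-load value with a fasting one and can't tell you even the direction of the drug's effect. The two hemin groups share the load, so comparing them tells you about adding stannous mesoporphyrin, but it doesn't rescue the comparison with untreated rats.

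Since you haven't started, move the tail sample to before Thursday's injection, when Monday's dextrose will be long gone. Give the fatty and lean controls the same vehicle on the same schedule, too. Then you can report hemin's effect as the difference in pre-dose fasting glucose between hemin-treated and vehicle-treated fatty rats, with its confidence interval.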